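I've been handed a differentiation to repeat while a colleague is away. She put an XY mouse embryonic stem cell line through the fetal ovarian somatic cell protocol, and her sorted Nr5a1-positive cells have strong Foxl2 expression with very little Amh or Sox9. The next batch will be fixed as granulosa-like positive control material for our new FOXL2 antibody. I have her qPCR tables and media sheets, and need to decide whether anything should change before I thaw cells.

Profiles like hers arise because this protocol steers cells toward ovarian fate even when they carry a Y chromosome. That would be an obstacle if I needed Sertoli-like cells, in which case I would add 20 μM IWR1 on day 4 while retaining BMP4 and FGF9. But this batch is a FOXL2 positive control, and inhibiting WNT would lower the very signal I need. I'll repeat her recipe, including 20 ng/mL BMP4 and 2 ng/mL FGF9 on day 4, confirm Foxl2 by qPCR, and fix the cells as planned.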